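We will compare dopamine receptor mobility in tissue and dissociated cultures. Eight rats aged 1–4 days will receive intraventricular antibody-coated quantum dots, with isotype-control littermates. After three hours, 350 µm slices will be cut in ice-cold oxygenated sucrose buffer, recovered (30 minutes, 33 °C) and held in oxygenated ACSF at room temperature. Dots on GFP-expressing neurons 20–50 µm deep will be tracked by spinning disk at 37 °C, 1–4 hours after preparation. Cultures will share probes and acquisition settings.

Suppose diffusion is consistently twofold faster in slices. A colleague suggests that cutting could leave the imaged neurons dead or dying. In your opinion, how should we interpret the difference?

Quantum dot tracking follows individual antibody-bound receptors in the membrane, and here GFP identifies the neurons that carry them. Slicing does injure cells near the cut face, most severely within roughly the first few tens of micrometres. Neonatal brain, however, tolerates cutting and hypoxia particularly well, and cold sucrose buffer followed by warm recovery further limits swelling and excitotoxicity.

Could injury nevertheless explain the faster diffusion? For a consistent twofold shift, dying cells would have to supply a large share of the trajectories in slice after slice. That is unlikely here. Imaging at 20–50 µm avoids the worst of the surface damage, and healthy neurons are routinely patched at such depths in young tissue. Cells with ruptured membranes lose soluble GFP and so largely drop out of the analysis, while badly injured cells that retain it are usually conspicuous by their swollen bodies and beaded dendrites. One to four hours is also well within the normal working life of an oxygenated slice. An occasional unhealthy neuron may add scatter, but is unlikely to double the overall estimate reproducibly.

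I would therefore interpret the result as faster receptor diffusion on living neurons in acute slices than in dissociated culture. Shared probes and acquisition settings make the measurements comparable, and the isotype littermates check labelling specificity. Report that mobility depends on the preparation, with cultures giving about half the value measured in neonatal tissue.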